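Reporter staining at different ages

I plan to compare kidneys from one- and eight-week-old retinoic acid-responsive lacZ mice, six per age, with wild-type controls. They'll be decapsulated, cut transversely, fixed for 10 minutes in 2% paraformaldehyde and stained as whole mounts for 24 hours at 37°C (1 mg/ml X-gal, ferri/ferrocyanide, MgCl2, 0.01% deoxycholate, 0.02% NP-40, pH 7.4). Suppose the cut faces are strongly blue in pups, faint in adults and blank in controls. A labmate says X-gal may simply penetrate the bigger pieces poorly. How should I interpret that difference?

The straightforward interpretation is that retinoic acid-responsive reporter activity is higher in the kidney at one week than at eight weeks. Blank wild-type kidneys at both ages show that the blue comes from the transgene. That control matters because kidney has endogenous β-galactosidase, although this enzyme prefers acidic conditions and your pH 7.4 stain disfavors it.

Your labmate is right that X-gal penetrates whole mounts poorly, and the core of an adult piece could stay pale even if it expressed the reporter. For this to explain your result, however, the tissue you are comparing would have to be buried more deeply in adults. You are looking at cut faces, where cells at both ages sit directly in the same staining solution, with detergents, for 24 hours. The substrate needs to cross only a few cell layers to color that surface, regardless of how much kidney lies behind it. A transverse cut also exposes the interior, and the ten-minute fixation reaches both surfaces in much the same way.

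Pup tissue could look somewhat darker because stain from deeper layers shows through, but that is unlikely to turn equal expression into strong blue versus faint. Strongly expressing cells on an adult cut face would still turn distinctly blue in that time. A penetration limit would show up as a stained surface over a pale core when you recut the piece, whereas your adults are faint at the surface itself.

The age difference therefore holds. Comparing corresponding regions across the six animals per age, you can report that reporter activity is markedly lower in adult kidneys, consistent with declining retinoic acid receptor signaling as the kidney matures. Describe it as strong versus faint staining, since a 24-hour X-gal reaction is not linear enough to give a fold change.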